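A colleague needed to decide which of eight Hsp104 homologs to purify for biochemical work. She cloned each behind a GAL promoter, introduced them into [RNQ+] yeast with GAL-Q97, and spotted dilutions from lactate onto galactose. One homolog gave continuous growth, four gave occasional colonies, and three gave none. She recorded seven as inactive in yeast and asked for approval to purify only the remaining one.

A working suppressor induced alongside Q97 may yield only occasional colonies, because aggregation outruns protection. Even yeast Hsp104 can behave this way, so the purification shortlist is premature.

She should tally colonies across independent transformants and treat a consistent excess over empty vector as support for activity. She should also respot fresh, density-matched transformants after a night in selective 2% galactose, shortlisting homologs that now grow uniformly. Since support for this step is narrow, she must verify that it gives even rescue with yeast Hsp104 and leaves the vector control inhibited.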